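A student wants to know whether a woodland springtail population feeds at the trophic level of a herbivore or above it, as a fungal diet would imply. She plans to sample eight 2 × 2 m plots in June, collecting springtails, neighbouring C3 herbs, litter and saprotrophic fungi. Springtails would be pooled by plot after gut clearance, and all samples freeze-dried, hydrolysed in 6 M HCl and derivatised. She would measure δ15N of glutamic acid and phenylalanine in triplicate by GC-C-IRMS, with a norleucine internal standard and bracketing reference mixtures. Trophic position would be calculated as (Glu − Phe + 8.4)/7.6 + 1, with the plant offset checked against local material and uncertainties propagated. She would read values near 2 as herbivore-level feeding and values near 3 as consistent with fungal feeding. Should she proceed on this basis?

Let us start with nitrogen in the plant. Phenylalanine passes to consumers with little isotopic change, whereas glutamic acid becomes enriched at each transfer. In C3 vascular plants, glutamic acid sits roughly 8.4 per mil below phenylalanine, so her equation has the correct sign and puts plants at 1. Saprotrophic fungi behave broadly as consumers, placing them near 2 and animals eating them near 3.

The first place we could go astray is the source. Springtails may draw on tree litter whose offset differs from that of the herbs, and a mismatch of roughly 4 per mil would shift the answer by half a level. However, she is checking the offset locally and collecting both litter and fungi, so she can see whether the baseline and the fungal step behave as assumed. Undigested food could pull the animals' value downward, but gut clearance deals with that. Pooling hides individual differences, which is acceptable for a question about the population.

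In the acid, glutamine becomes glutamic acid, so we measure their combined nitrogen. The published constants rest on that same combined pool, so this adds no new bias. Hydrolysis destroys tryptophan, but both target amino acids survive well. Chitin from cuticle and fungal walls releases glucosamine, whose nitrogen does not become part of either target. Derivatisation and combustion could shift isotope values, but the reference mixtures and norleucine are there to reveal such shifts and drift.

At the final reading, a value near 3 could also arise from eating bacteria or some small animals. Her wording, consistent with fungal feeding, allows for that. Intermediate values could reflect mixed diets, and her propagated uncertainty will show how finely she can distinguish them.

I would proceed as planned. I am fairly confident that the remaining risk of confusing levels 2 and 3 is low, given her local checks, and that the result will fairly describe this population's feeding in the period leading up to June.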